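Dear student,

A reagent that removes one thing may disturb another linked to it, and the outcome then reflects both changes. Botanists dose Arabidopsis buds repeatedly with iodide to clear hydrogen peroxide, but the petals' superoxide signal rises too, by an unknown mechanism. Misshapen cells could be due to either oxidant, and staining for peroxide alone would never reveal the ambiguity.

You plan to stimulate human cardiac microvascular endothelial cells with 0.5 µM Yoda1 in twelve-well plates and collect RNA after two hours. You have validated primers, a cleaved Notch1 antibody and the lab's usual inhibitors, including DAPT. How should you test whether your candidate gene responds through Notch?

Reaching for one blocker would leave you with the botanists' difficulty, since everything it changed would be attributed to its target. Notch cleavage is your peroxide, and calcium entry your unwatched superoxide. The resemblance is only logical, though: your second signal falls, which could make a merely calcium-dependent gene look Notch-dependent.

Specifically, 10 µM DAPT added with Yoda1 takes about 30% off calcium entry in these cells. A modest drop in your transcript would consequently implicate neither Notch nor γ-secretase.

Cross vehicle and Yoda1 with vehicle, DAPT and 5 µM GI254023X. The last inhibits ADAM10 and suppresses Notch1 cleavage without measurably reducing entry. Blot for cleavage at 30 minutes, and follow calcium with fura-2 under every treatment. If both inhibitors reduce induction, you have support for the pathway. If both block cleavage but only DAPT reduces induction, suspect the lost calcium.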